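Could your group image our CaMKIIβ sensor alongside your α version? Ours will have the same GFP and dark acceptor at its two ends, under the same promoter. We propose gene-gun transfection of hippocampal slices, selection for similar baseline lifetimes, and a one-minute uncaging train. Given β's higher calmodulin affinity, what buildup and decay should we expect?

You are predicting from the native protein, but we will be watching a fusion. Appended domains can change how a molecule engages its partners, and a resting measurement may reveal nothing. Circadian researchers face this with mouse tissue carrying luciferase on PER2. Its untreated rhythm looks ordinary, but it responds less to added CRY1, possibly because the fusion alters the interaction between the two.

In CaMKII, the crucial interaction is between subunits, whose mutual phosphorylation prolongs activity. Tagging both ends leaves α assembled, whereas the β counterpart yields a large fraction of smaller species in cell-line lysate. I would therefore suspect less buildup and faster decay than native β would give, which could obscure any effect of its calmodulin affinity. I can't say by how much, since neuronal subunits might partly restore assembly.

Before we assign either measurement to the isoform, let's determine both sensors' oligomeric states. Prepare ultracentrifuged HEK293 lysates after two days of expression, including singly tagged α and β references. We'll run them on Superose 6, exciting at 475 nm and detecting at 507 nm, and check for cleavage by gel. If your sensor has excess late-eluting material, we'll try adding untagged β and repeat both sizing and imaging. A difference that vanishes as assembly recovers would point to an artefact.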